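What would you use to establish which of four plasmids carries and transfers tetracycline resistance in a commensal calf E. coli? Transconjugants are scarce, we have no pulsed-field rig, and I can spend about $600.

I'd use outsourced Nanopore whole-genome sequencing of the donor and three independent transconjugants. At roughly $100 to $130 each, that leaves a little for primers and shipping, and you won't need pulsed-field gels.

Send gently extracted total DNA, since plasmid preps recover large plasmids poorly, and ask for raw reads and no size selection. Run the assemblies through ResFinder and MOB-suite. The donor shows which plasmid carries tet, while the transconjugants show what travelled with it.

If the tet plasmid arrives alone, unchanged and with a full set of transfer genes, it is probably self-transmissible. If it has an oriT but lacks the mating machinery, another plasmid is mobilising it. Scarce transfer can also mean that it fused with a conjugative plasmid or that tet transposed onto one, so look for reads spanning new junctions.

Before paying, confirm that your colonies are the recipient by a second marker or strain-specific PCR, because donor mutants easily pass for rare transconjugants. For more colonies, run several overnight filter matings at 25 and 37°C and plate everything. Split these between two counterselectable recipients, such as DH5α and HB101 derivatives, since one strain can hide a rare route. Recipients don't always differ, so check with a PCR for each plasmid and sequence contrasting types.

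Finish by moving each product into one plasmid-free host and mating with a differently marked recipient to test onward transfer. A big jump in frequency suggests that rearrangement was the rare step. If quotes come in high, sequence the donor and one transconjugant, then type the rest by PCR.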